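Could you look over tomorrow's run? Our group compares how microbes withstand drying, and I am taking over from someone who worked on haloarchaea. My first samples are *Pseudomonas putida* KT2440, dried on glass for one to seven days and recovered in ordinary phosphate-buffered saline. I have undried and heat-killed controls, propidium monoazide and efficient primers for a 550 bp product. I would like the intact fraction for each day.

Use the ordinary protocol. Your predecessor may have needed sucrose-supported 2 M NaCl and EDTA, since concentrated brine blunts the dye and the *Halobacterium* S-layer appears to restrict access. Your bacteria sit at physiological salinity and lack that coat, so neither addition is called for.

Halve each suspension, add dye to one half, and give both the usual dark incubation and light exposure. After extraction and qPCR, find how many cycles the dye added and subtract the undried control's delay. If d cycles remain, the intact fraction is about 2^−d. The heated control shows your detection floor.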